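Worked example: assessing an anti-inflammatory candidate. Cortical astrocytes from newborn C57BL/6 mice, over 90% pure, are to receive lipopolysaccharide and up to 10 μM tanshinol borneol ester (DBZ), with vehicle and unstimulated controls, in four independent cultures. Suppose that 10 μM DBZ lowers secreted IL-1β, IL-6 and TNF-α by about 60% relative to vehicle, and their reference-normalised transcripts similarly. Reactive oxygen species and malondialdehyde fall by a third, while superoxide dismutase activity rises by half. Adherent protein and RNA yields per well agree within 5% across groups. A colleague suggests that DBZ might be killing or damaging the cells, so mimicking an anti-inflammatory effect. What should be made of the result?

Let's follow the signal from cell to number. Cytokine starts as a transcript, becomes protein and leaves for the medium. If lost cells explained a 60% fall there, we would need to lose roughly 60% of them. Dead astrocytes detach and are washed away, and their RNA degrades, yet adherent protein and RNA agree within 5%. The loss is far too small.

Could damaged cells stay attached and simply stop working? A general shutdown would pull down reference transcripts too, whereas cytokine messages fall relative to the reference with total RNA preserved. That parallel fall also means we needn't invoke cytokine trapped inside cells or lost in the medium.

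Now we follow the oxidants. Leaky cells could lose a fluorescent probe and read falsely low, but they would also lose soluble superoxide dismutase, whose activity rises by half. Injury also tends to increase malondialdehyde, and here it falls. Subtle stress remains possible, but nothing suggests damage on the scale required.

We should read this as a real anti-inflammatory effect of 10 μM DBZ, with reduced oxidative stress, in these lipopolysaccharide-stimulated astrocyte cultures. The colleague's explanation does not fit the yields or the pattern of changes.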